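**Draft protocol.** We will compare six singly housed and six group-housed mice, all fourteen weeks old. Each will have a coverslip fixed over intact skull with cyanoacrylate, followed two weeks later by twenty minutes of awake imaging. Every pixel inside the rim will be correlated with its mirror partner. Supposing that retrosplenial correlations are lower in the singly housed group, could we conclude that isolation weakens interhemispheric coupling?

**Comments.** All of the signal passes through a coating whose hardening the surgeon cannot postpone. Such coatings preserve whatever air is caught in them, and can acquire further blemishes once they are too stiff to rework.

With cyanoacrylate, the result may be patches that carry little cortical signal. Each spoils the correlation for its clear partner too, creating a convincingly symmetrical deficit. With six mice per group, a couple of badly placed patches could pass for an effect of housing. The conclusion would need to survive their exclusion, and there might be little retrosplenial cortex left to test.

NOA61 is the better starting choice because it stays workable until exposed to UV. Experience elsewhere is mixed, so verify your own coverage.

1. Leave the bone untreated. Urea/detergent clarity seldom lasts, and EDTA makes no measurable difference to vessel visibility.
2. Seat the glass on a little NOA61 and top up through the edge gaps.
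3. Remove all bubbles under the microscope, cover the eyes, and cure until solid.
4. Look for black patches in speckle flow maps after surgery and weekly.
5. Exclude those pixels and their mirror partners before comparing groups.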